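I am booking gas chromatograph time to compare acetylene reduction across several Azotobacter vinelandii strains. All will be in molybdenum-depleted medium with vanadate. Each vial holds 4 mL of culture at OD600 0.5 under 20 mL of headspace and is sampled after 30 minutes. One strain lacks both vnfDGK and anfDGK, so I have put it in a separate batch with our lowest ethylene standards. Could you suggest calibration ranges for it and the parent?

Use the same standards for both, because the mutant can make as much ethylene as its parent. It accumulates abundant NifDK and retains the genes for making the vanadium cofactor, FeV-co, which NifDK plausibly accepts. A trace calibration could be ten to a hundred times too low.

Estimate headspace ppm as 25 × rate × OD600 × culture mL × minutes / headspace mL. A planning rate of 1.7 nmol/min/mL at OD600 1 gives about 130 ppm for your vials. Start with standards spanning 10–300 ppm, and adjust them after a pilot.

Expect ethane at about 0.6% of ethylene in both strains, or roughly 0.8 ppm. To see it, inject 500 µL onto Porapak N at 60°C, and check that half that concentration is detectable. Its presence will not prove that Vnf or Anf proteins are at work.

Take your background from cell-free vials, and check cellular Mo by ICP-MS. The evidence behind these expectations is limited, and confirming FeV-co insertion would require a vanadium-free control and analysis of purified NifDK.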